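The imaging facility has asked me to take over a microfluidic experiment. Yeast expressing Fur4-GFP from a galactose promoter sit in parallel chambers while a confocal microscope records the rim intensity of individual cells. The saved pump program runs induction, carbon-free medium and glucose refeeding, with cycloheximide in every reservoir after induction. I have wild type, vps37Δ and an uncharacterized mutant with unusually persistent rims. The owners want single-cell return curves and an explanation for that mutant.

Cycloheximide is in the refeeding reservoir, and that matters more than any imaging setting. It stops detectable Fur4 recycling even in vps37Δ, and I have no reason to think a chip changes that. I could collect flat traces from cells perfectly able to recycle.

I will rewrite the program so that promoter repression limits new synthesis. Cells get galactose for 90 minutes, glucose for 20, and carbon-free medium for about 60, until the rims vanish, all without drug. Then one chamber per strain gets glucose, and its partner gets glucose with 0.1 mg/ml cycloheximide through separate tubing.

I need frames at about 3, 10, 30 and 60 minutes, with each background-corrected rim expressed as a percentage of its pre-starvation value. Endosomes near the edge could fool me, so I will also assay radiolabeled uracil uptake in matching flasks, normalized the same way. My check is that vps37Δ recovers only without drug. Wild type will route Fur4 to the vacuole, so it cannot show that the assay works. Evidence for the block covers just one cargo, mutant and dose over an hour, and its mechanism is unknown, which makes this check necessary.

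Once it passes, the drug becomes useful. Starting with bright rims, I will perfuse mutant and wild type with either 40 µg/ml uracil or cycloheximide for up to two hours. From matching cycloheximide flasks, I will plot percent initial uptake on a log axis against time. If the mutant's slope is shallower, I will suspect slow internalization. If it lags only in uracil, where return is possible, I will suspect extra recycling, perhaps from faulty multivesicular body sorting.

These are different triggers, and equal slopes could conceal a small entry defect. Before reporting recycling, I will check that surface ubiquitination is normal and that the mutation adds nothing to an ESCRT mutant's 5-fluorouracil sensitivity.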